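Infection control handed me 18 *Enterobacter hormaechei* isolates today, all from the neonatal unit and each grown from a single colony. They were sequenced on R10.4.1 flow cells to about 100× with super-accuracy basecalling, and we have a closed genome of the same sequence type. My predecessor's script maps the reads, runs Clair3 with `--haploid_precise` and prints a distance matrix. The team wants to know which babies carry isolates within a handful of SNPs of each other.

That haploid flag is the only gate into my matrix. It discards whatever Clair3 labels heterozygous, and well-supported SNPs sometimes get that label. A SNP lost in some carriers will invent differences, while one lost in all carriers will shrink distances.

Could I recount bases at the reported sites? That would never find the second kind. Could I accept every heterozygous call? I would add more errors than I fixed. I need another source of candidates.

So I'll also run BCFtools on the same alignments, filtering each caller near 0.8 allele frequency with a quality cutoff from its own scores. I'll pool sites across callers and isolates, then recount them everywhere, writing N unless both strands show a clear majority. For disagreements, I'll rerun Clair3 without the flag and restore only calls that BCFtools and the counts support. Repeats stay wherever reads map uniquely at normal depth.

This rescue hasn't been benchmarked, so I'll check mapping and assembly calls against Illumina for a few isolates. Borderline clusters will get a second look using polished assemblies.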